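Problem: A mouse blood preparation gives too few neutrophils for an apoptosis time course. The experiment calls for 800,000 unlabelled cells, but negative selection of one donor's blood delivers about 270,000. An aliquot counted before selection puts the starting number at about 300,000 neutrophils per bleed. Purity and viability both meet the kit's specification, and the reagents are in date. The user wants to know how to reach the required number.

Diagnosis: Compare output with input. When many neutrophils vanish during selection, bound platelets are a likely cause, and depleting platelets in the donors before bleeding is worth testing. Here, recovery is 270,000 divided by 300,000, or 90%. The kit is returning nearly everything it receives, so there is no substantial loss for depletion to prevent.

Action: Leave the isolation unchanged and pool blood from more untreated mice. Three donors will just cover the time course, and a fourth will allow for variation between bleeds.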